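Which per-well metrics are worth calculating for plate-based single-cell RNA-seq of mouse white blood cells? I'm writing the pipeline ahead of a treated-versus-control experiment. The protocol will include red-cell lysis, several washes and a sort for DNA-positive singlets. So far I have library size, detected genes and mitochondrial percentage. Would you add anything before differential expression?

Add haemoglobin. Your protocol can leave globin transcripts in a large minority of the wells that pass those three filters. If they eat up a lot of reads, especially in one arm, they can skew your treatment comparison.

You need three more columns. The first is the summed raw count of Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. The second is that sum divided by library size, which distinguishes a trace from a real burden. The third is a score, calculated as the mean of the four genes' log(normalised counts per million + 1). Look at them across mice, plates and treatments.

Don't turn these into another exclusion threshold, or you could lose a big part of your data. The main leukocyte populations still resolve with positive wells left in, so keep any clearly identified cell with decent non-globin depth.

If you find only traces or a few affected wells, run your pipeline as written. If globin is common and heavy, run differential expression twice, once with the score as a covariate, because how much that helps is an open question. Then go with the stable hits that you can reproduce using only globin-free wells.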